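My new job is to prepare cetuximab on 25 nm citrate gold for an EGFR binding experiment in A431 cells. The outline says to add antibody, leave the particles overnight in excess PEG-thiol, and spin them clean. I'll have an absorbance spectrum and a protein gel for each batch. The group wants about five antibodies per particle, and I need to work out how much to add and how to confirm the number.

My first instinct is to add five per particle and trust that going first secures their place. It doesn't. Unmodified cetuximab can end up undetectable after this backfill and wash, so I could be handing over plain PEG-coated gold. With a sulfur-terminated PEG linker, about half stays, which means adding ten.

I'll react 2.5 equivalents of 5 kDa OPSS-PEG-SVA with the antibody overnight in HEPES-buffered saline, pH 8.6. Then it gets two hours with bare gold and a night with excess 5 kDa methoxy-PEG-thiol, all at 4 °C, before washing.

For the count, I'll strip with DTT, heat in SDS at 95 °C for 15 minutes, pellet the gold, and quantify the supernatant against unmodified and PEGylated gel standards. I'll divide by particle moles from absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.

Results vary among labs, so I'll also finish a small adsorbed batch and test both on EGFR dots beside antibody-free gold. If the adsorbed batch binds well and reaches our loading, the outline can stand. Otherwise, I'm writing the linker into it.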